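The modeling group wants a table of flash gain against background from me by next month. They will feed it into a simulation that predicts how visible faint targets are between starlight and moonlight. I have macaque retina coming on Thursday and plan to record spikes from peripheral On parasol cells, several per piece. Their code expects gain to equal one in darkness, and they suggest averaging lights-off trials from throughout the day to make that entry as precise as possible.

Dark gain in these cells depends strongly on what light the tissue has already seen. A circuit nonlinearity holds down weak responses in darkness and seems to relax after exposure, even when almost no pigment bleaches. A daylong average could inflate my divisor, shrinking every other entry and distorting the predicted visibility.

So the dark entry must come from fresh tissue before any background, including backgrounds shown to earlier cells. That means changing pieces more often. I'll use several flash strengths and state which one defines unity, because dark responses don't scale proportionally.

I still need evidence that each cell lasts. Straight after the dark series, and between test levels, I'll deliver one fixed weak flash repeatedly on 0.05 isomerizations per rod per second. Lasting changes larger than the trial scatter will disqualify that stretch. This level is a working convention, so I'll verify linearity and repeatability myself.

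The modelers will get gains relative to both initial darkness and this reference. Their code must allow values slightly above one near 0.01 isomerizations per rod per second, where suppression lifts.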